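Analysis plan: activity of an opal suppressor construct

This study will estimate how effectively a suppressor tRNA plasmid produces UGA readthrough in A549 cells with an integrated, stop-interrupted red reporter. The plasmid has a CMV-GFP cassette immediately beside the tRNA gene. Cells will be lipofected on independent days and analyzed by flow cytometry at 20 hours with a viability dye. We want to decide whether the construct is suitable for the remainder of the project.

The customary analysis confirms transfection from the marker count and then measures brightness among reporter-positive cells, but both measures miss a major loss in this system. In lipofected A549 cells, a Pol II marker on the suppressor plasmid sharply decreases the fraction showing readthrough. With CMV at 20 hours, the marker count resembles that from a marker-only plasmid, and the few responders are about as bright as those given the tRNA alone. Our primary outcome will therefore be the responding percentage of all live cells.

1. We will prepare a reference plasmid that is identical except for removal of the CMV-GFP cassette.
2. We will match copy number. The reference mass will equal the combined plasmid's mass multiplied by reference length divided by combined length. Promoterless filler will make total DNA equal.
3. Both plasmids will be lipofected side by side on each day. Filler-only cells will define reporter background, and single-color controls will set compensation.
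4. All samples will be harvested at 20 hours. Timing must agree because the CMV-associated deficit grows between 12 and 20 hours.
5. We will gate on live single cells without selecting for GFP, then calculate 100 × red-positive cells / all cells in that gate.
6. We will report both percentages and their ratio for each day. GFP counts and red brightness will be descriptive only, and will not override a low responding percentage.
7. If the combined plasmid falls short, we will first try the reference plasmid with GFP supplied separately, maintaining tRNA plasmid copies and total DNA. Because restoration by co-transfection isn't established, this condition will undergo the same comparison. Some green cells may lack the tRNA plasmid, so the denominator will remain all live cells.

We will retain the combined construct if its directly measured readthrough is sufficient for the project. Failing that, we will proceed with an arrangement that does supply enough red cells, omitting the marker if necessary.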